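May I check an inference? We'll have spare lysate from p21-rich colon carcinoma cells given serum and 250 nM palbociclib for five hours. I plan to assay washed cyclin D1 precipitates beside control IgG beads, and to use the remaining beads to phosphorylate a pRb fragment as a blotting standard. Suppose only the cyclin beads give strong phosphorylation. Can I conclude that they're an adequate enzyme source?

A kinase sticking nonspecifically would be most people's worry, but inactive IgG beads would answer that.

You are, admittedly, assaying a mixture of complexes taken from treated cells and rinsed free of drug. Such material misleads when it is taken to represent the enzyme in the cell, or one complex within the mixture. After palbociclib, cyclin D1 precipitates keep activity and T172 phosphorylation even as cellular phospho-pRb and p21-associated activity fall, probably because the active kinase is now p21-free.

That may well happen in your sample, but you only need the beads to phosphorylate a fragment in a tube, which is exactly what you will have measured. The product serves whichever complex made it.

So yes, you can. Incubate the remaining beads with fragment and ATP under the same conditions, spin them out, and aliquot the supernatant as your standard.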